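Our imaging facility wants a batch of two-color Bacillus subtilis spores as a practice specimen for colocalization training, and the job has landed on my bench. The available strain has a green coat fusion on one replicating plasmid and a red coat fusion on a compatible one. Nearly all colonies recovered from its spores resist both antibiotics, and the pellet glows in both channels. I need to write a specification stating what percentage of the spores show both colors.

A spore can carry a resistance marker without carrying any visible fusion protein. Its coat label depends on expression in the mother cell, followed by maturation, assembly and continued attachment. Even retention above 99% can coexist with many dark spores when the fusion is on a plasmid. With two plasmids, I should anticipate green, red, doubly labeled and dark spores, and that mixture would still give me a glowing pellet.

Multiplying the two retention rates therefore won't produce my specification. Copy number variation or unequal partitioning might contribute to darkness, but neither is an established explanation that I could calculate from. Here is my plan.

1. I will integrate both fusions in tandem, in single copy at amyE, with a terminator between them. This is the change most likely to give a uniform batch. Each gene keeps its own promoter and ribosome binding site, since swapping those can alter localization.

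2. I will prepare spores from the new strain, the plasmid strain and the untagged parent. Single-color controls will let me check for bleed-through.

3. I will select a few hundred spores per sample in brightfield before viewing either color, then assign each to one of the four classes using the untagged background.

4. I will calculate p = doubly labeled spores / n, where n includes every selected spore, and attach the standard error sqrt(p(1 − p)/n). Independent preparations will show batch variation.

5. I will measure marker retention in the same plasmid batch. Any shortage of a color beyond the corresponding drug-sensitive fraction cannot be put down to marker loss.

Integrated fusions should be dimmer, but labeling above roughly 90% is a reasonable hope for each. That figure comes from exosporium proteins in a single species, and I don't know how well it transfers to these coat proteins. The specification will quote my count.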